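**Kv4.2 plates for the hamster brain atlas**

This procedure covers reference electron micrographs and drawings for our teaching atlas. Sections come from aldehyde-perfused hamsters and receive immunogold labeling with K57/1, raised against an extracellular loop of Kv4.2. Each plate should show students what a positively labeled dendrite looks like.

1. Permeabilize a pilot and score both sides of cross-sectioned membranes. Despite its immunogen, K57/1 labels the cytoplasmic side in fixed rat and mouse amygdala. That evidence is limited, so hamster needs checking.
2. Compare a Kv4.2 C-terminal antibody, peroxidase labeling, and identically processed wild-type and knockout mouse sections. Inner particles may be specific, although mouse controls support hamster specificity only indirectly.
3. Select plates by the validated side, because demanding outer particles could discard real labeling.
4. Draw the predicted epitope and observed label separately, because fixed-tissue labeling does not settle native topology.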